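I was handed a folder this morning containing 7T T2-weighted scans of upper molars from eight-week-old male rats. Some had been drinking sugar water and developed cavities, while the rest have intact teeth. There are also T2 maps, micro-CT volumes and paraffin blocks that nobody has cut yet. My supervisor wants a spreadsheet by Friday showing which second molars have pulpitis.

My first impulse is to tick every bright horn under a cavity, but nearly all the intact teeth will have bright horns too. Moderate decay barely changes that picture. Ranking by the brightest pixel won't help either, since worsening inflammation widens the bright region without measurably raising its peak.

I'll get lesion depth from micro-CT, sketch normal horn signal from the intact teeth, and save a few to check that my rule leaves them negative. Then I'll scroll through each pulp. I need three labels: horn only, which I can't tell from normal; wider coronal brightness, suggesting spread; and darkness around an exposure, suggesting the most severe inflammation.

I'll add a column for the local pulp maximum beneath the cavity divided by the same slice's deep masseter maximum, once the T2 maps show that muscle is steady. I expect only exposed teeth to stand out, with lower values.

These labels aren't well validated, so I'll request CD43 and CD68 stains. The early cases must wait for those slides.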